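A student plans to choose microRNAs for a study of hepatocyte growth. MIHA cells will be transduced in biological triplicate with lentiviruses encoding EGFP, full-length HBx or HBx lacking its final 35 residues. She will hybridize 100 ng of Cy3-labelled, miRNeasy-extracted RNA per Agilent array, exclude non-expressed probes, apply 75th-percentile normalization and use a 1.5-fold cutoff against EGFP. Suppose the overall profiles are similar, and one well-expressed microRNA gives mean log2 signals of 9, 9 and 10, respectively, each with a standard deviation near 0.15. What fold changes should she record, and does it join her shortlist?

Relative to EGFP, the fold changes are 2^0 = 1.0 for full-length HBx and 2^1 = 2.0 for the truncated form. Could labelling, hybridization or normalization have produced that doubling? They can distort faint probes or globally shifted profiles, but this microRNA is well expressed and the profiles are similar. Any sequence-dependent labelling bias is shared across groups and largely cancels. Random array variation is already included in the replicate scatter, which gives a standard error of roughly 0.12 log2 units for the difference, about one eighth of the observed shift. The twofold increase therefore holds, and the microRNA joins her shortlist as upregulated by truncated HBx and unchanged by full-length HBx.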